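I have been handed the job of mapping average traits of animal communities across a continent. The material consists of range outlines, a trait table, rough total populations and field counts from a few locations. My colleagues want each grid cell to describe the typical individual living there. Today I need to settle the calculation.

The obvious weighting, population divided by range area, pretends that density is uniform and can let the wrong species dominate a cell. If local abundance barely relates to a trait, I would be adding considerable error to fix very little bias. I will therefore weight species equally, summing their trait values, logged if skewed, and dividing by the number present. The evidence comes mostly from winter birds, so I will check both versions against held-out, count-weighted means using identical species, and switch only where population weights do better.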